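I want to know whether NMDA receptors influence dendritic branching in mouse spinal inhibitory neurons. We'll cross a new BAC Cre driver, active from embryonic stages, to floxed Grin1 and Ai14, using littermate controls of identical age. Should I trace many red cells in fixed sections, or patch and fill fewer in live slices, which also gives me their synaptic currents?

Developmental stage would ordinarily concern me, but your littermates are matched.

Tracing alone would assume that your tool reached every intended cell. Those it misses get filed in the wrong group and distort the comparison. Anatomists meet this when small tracer injections miss the earliest-born cortical neurons: assigning all unlabelled cells to another projection class can reverse the apparent birth order.

Your misfiled cells would be red neurons with working receptors, making branching look less dependent on Grin1 than it is.

For your driver this is only a suspicion. But in hippocampal neurogliaform cells, Htr3A-Cre abolishes synaptic NMDA current in only about a quarter of labelled cells and leaves half with NMDA/AMPA ratios above 1, without improvement by the third week. Nkx2.1-Cre gives almost complete loss with the same allele.

So patch and fill. With inhibition blocked, record AMPA current at −70 mV, then block AMPA receptors and record NMDA current at +50 mV. Set the cutoff at your own controls' lowest NMDA/AMPA ratio, and compare cells below it with escapers from the same slices. Move to fixed sections only if loss proves uniform.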